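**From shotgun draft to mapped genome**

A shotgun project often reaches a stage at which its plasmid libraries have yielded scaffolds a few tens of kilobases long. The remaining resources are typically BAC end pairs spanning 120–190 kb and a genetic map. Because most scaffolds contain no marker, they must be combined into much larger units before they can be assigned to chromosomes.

Begin by dividing BAC insert size by typical scaffold length. Near one, the BACs can be used directly. At four to six, intermediate links must come first. Otherwise even densely spaced pairs pass over adjacent scaffolds and build overlapping chains, so that one region is counted repeatedly.

An independent assembly of a close, collinear subspecies or cultivar provides such links at no sequencing cost. It may be fragmentary, as long as its breaks mostly lie elsewhere. Align the assemblies and chain reliable hits into unique anchors. Join scaffolds lying consecutively along one scaffold of the relative, with at least two pieces of support. The relative contributes order, orientation and approximate gaps. Its bases are excluded because they would corrupt polymorphism calls. Where no relative qualifies, sequence 40 kb fosmid ends instead. Then apply the BAC libraries in increasing size and anchor the result.

This practice rests on limited evidence and can obscure true rearrangements. Test each result by comparing its span with the expected genome size and its marker order with the genetic map.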